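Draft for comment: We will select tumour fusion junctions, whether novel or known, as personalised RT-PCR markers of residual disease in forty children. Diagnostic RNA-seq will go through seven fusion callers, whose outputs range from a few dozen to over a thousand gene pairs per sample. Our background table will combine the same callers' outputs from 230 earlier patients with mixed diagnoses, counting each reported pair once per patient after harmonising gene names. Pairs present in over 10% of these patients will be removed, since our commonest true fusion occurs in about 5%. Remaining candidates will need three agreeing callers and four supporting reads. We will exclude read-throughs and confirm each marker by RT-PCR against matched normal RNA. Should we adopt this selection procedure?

At first sight the cutoff looks safe to me, because a fusion found in 5% of patients should not reach 10%. But 5% describes how often the fusion exists, while the table counts how often any caller reports the gene pair. I have no measurement showing that those frequencies are close for real fusions.

How might they separate? Duplicate calls and gene aliases are already handled. Sampling alone is unlikely to turn an expected eleven or twelve patients into the twenty-four needed for removal, and mixed diagnoses should usually dilute a subtype's fusion.

The permissive callers are harder to dismiss. One reporting over a thousand pairs per sample is mostly reporting noise, and a single weak call is enough to count a patient. That noise need not avoid real pairs. Highly expressed, repetitive or homologous partners attract false alignments, and a few reads from a strongly positive sample can leak into others sequenced alongside it. Spurious calls in just 6% of the remaining patients would push a 5% fusion over the line. A child with hundreds of convincing junction reads would then lose that marker because of traces in other people.

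Would anything downstream recover it? The caller agreement, read threshold and normal RNA test only act on survivors, so the loss would be silent. Exempting known fusions would help, but would leave novel ones exposed. I expect most true fusions would survive, yet I think losing some important ones is a substantial risk.

I could instead count a background patient only when the pair meets the same standard of three callers and four reads. That lets more weak artefacts off the blacklist, but they still face the candidate threshold and RT-PCR. Artefacts that repeatedly fool several callers would remain listed. An extra failed assay costs much less than a child's only marker.

I would adopt the procedure with the background rebuilt that way, after checking that independently confirmed fusions among the earlier patients survive the revised filter. I would not adopt it as drafted.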